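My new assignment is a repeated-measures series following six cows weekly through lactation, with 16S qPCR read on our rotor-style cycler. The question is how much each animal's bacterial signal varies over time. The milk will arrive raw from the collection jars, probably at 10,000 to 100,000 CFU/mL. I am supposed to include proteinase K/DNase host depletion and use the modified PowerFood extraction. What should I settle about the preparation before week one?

The choice that matters most comes before the first spin. My instinct would be to pellet everything and clear the casein afterwards with a little EDTA. But for this milk and this workflow, ten times the EDTA, added to the whole sample, lowers Ct by close to two cycles. Sampling repeatedly and reading on a rotor do not alter what happens in the extraction tube.

EDTA pulls calcium out of casein micelles, which disperses them. Perhaps proteinase K then has less casein in its way, or perhaps the extra dose and contact time do the work. Early addition covers both, so I can write out my bench sheet now.

1. I mix 45 mL milk with 3.0 mL of 0.5 M EDTA, pH 8.0, and 2.0 mL TE.
2. I run it at 13,000 × g for 20 minutes at 4 °C, lift off the fat, and suspend the pellet in roughly 1 mL of supernatant.
3. After 1 minute at 16,000 × g, I pipette off liquid until 100 µL remains.
4. I add 880 µL quarter-strength Ringer's and 20 µL proteinase K at 20 mg/mL, and set the shaker to 55 °C and 350 rpm for 30 minutes.
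5. After 5 minutes at 5,000 × g, I discard the supernatant and its cow DNA. The pellet goes into 80 µL water, 10 µL 10X DNase buffer with MgCl2 and 10 µL DNase I at 1 U/µL.
6. I give that 20 minutes at 37 °C and 350 rpm, then 10 minutes at 85 °C.
7. I extract, putting in lysozyme, mutanolysin and proteinase K before the bead-beating.

Depletion should leave about a tenth of the total DNA, so low yields will not alarm me. I will set aside 18 mL of EDTA stock per week and treat all six milks before spinning, from the first collection to the last.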